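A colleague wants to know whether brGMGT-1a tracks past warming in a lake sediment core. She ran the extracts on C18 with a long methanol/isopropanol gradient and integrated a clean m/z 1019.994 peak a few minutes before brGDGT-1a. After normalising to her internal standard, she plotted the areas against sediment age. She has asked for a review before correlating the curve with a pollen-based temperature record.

The correlation could describe the wrong lipid, because her early peak may be brGDGT-1b, which has an identical formula. Unlike bridged isoprenoids, brGMGT-1a is expected just behind its unbridged partner on C18. She should re-extract m/z 1019.994 at about 3 ppm and look for two maxima roughly 0.4 and 0.7 minutes after brGDGT-1a. She should then fragment all candidates and rebuild the curve from those showing suppressed loss of a whole alkyl chain. Evidence for these offsets is limited, so she should check them with a characterised extract.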